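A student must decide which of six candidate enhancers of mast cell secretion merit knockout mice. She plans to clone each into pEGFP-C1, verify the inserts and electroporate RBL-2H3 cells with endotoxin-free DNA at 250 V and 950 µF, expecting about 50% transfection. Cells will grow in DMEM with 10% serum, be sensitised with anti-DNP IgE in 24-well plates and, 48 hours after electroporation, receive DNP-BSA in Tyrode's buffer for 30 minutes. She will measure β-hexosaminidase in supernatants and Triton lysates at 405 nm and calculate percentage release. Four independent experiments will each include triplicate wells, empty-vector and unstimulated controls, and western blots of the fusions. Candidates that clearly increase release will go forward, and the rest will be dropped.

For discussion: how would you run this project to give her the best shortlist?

Let's start with where the enzyme in each well comes from. Every cell contains β-hexosaminidase, but only about half will carry the construct, and some of those will express it weakly. As a rough illustration, if control cells release 30% and a candidate raises that to 40%, we measure 35%. If expression has fallen to a quarter of the cells by 48 hours, we measure about 32.5%. A useful enhancer could then disappear into ordinary variation, and our ranking could largely reflect which constructs the cells tolerate. Western blots cannot resolve this, because they do not show how many cells express each fusion.

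Could the handling mislead us? Electroporation damages cells, but two days of recovery, empty-vector controls and unstimulated wells should cover that. Percentage release corrects for cell number, and Tyrode's buffer avoids interference from serum enzyme and phenol red. The amino-terminal GFP could disrupt a signal peptide or myristoylation site, but nothing stated identifies such a candidate, so we have no grounds for recloning all six.

Then we should ask what a negative result means. The screen tests whether extra protein increases secretion, whereas the mice will test whether losing it reduces secretion. A protein already present in sufficient amounts may do nothing when overexpressed, and an excess of a scaffold can even inhibit its pathway. Clear increases would be informative, but dropping everything else risks discarding her best knockout candidate.

I would therefore run the screen with two changes. First, we sort live GFP-positive cells, including the empty-vector controls, over a matched brightness range at about 24 hours, then replate, sensitise and assay as planned. Second, before dropping any candidate, we test a verified knockdown in the same assay, keeping it if release falls. I am confident that unsorted wells risk hiding moderate effects, though less sure how many candidates knockdown would rescue. Both steps cost little compared with making the wrong mouse.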